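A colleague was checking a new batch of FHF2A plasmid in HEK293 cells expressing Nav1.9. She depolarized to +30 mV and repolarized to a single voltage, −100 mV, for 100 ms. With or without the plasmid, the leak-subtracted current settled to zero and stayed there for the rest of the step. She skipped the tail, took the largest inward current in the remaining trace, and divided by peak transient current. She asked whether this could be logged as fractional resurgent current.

Yes, her calculation is suitable. Searching a whole step goes wrong in Nav1.9 at voltages where a sustained, FHF-independent current, probably window current, builds over tens of milliseconds and overtakes the resurgent peak at about 2 ms. Her traces at −100 mV fall to zero and remain there in both groups, so nothing late competes for the maximum. The largest value after the tail already belongs to the early response. She can log the ratio as calculated, together with the test voltage and the matching value from cells without the plasmid.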